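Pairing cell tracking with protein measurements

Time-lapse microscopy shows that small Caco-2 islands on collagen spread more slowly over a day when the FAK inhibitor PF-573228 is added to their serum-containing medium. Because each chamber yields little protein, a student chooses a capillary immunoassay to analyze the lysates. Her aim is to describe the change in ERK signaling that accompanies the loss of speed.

Slower cells need not have less active ERK. In Caco-2, this inhibitor can raise phospho-ERK well above baseline within an hour and keep it elevated at 24 hours, while FAK phosphorylation falls. Allow for overshoot as well as suppression or buffering. Laboratories report decreases or no change in other systems, so determine the direction in your own cultures. Assay both kinases at one and 24 hours, divide each treated phospho/total ratio by that of time-matched vehicle, and use two-sided tests. Judge the drug's effectiveness by FAK-pY397, whichever way ERK moves.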